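A physiologist would naturally assume that a chamber setting which gives one mouse strain a mild fever will do the same for another. But the setting for C57BL/6J mice overheats the C58/J strain, perhaps because these restless animals generate more heat.

A geneticist might similarly expect few edited cells when a repair template matches DNA far from the cut. Among surviving Plasmodium knowlesi parasites, edits are far commoner than other organisms suggest, probably because cut cells that ignore the template die. Both have mistaken a property of familiar subjects for a constant.

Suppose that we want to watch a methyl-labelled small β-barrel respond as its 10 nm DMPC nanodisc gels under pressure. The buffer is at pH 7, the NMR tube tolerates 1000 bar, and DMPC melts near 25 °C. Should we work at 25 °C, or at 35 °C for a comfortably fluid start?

That melting point also belongs to a familiar subject, pure lipid, and makes the loaded disc seem more like it than it is. As with the new mouse strain, the usual setting gives a different state. We would choose 35 °C, expect gelation near 600 bar, and reach the tube's limit before the actual midpoint of about 1250.

The embedded protein delays gelation by 600–650 bar, effectively lowering the melting temperature by 10 °C, probably because neighbouring lipids stay disordered to fit its surface. Choose 25 °C, where loaded discs still start fluid and are half gelled near 600 bar. Confirm this with proton spectra every 100 bar, after 15 minutes at each pressure, looking for an inflection in acyl-chain intensity.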